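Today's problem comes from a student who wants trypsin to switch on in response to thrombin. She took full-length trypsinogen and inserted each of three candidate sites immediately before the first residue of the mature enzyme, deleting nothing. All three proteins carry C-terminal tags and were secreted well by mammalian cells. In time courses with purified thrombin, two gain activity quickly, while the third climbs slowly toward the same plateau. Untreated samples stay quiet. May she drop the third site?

Curves like these arise from two things: how much activatable zymogen is in the tube, and how fast it gets cut. When a new site replaces trypsinogen's acidic propeptide, expression and activity can both fall, making a good site look bad. But she deleted nothing. Every construct still has that propeptide upstream of its site, and the good yields and shared plateau suggest comparable amounts of usable enzyme. So read the curves as you normally would. Thrombin cuts the third site more slowly, and she should carry the other two forward.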